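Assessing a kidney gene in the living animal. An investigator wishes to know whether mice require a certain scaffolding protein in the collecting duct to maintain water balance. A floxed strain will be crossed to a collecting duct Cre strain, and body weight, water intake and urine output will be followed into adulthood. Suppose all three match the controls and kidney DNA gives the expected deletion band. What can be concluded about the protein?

Little follows until the extent of deletion is known. The band proves that some cells recombined, while others may still make the protein. If they do, normal water balance shows tolerance of partial loss only.

The precedent comes from the mouse intestine. Complete epithelial loss of Lsd1 impairs weight gain and usually brings diarrhea, whereas mice whose driver spares patches can seem well. Compensation by the spared crypts is the likely explanation. Whether a kidney phenotype would be hidden in this way has to be checked.

Select the driver by stock number or allele. Above all, stain kidney sections for the protein beside those of Cre-negative littermates, following the collecting ducts from cortex to papilla in search of positive cells. Since laboratories get differing results, also raise small cohorts with the existing driver and a fully deleting one together, each with littermate controls, and compare the three measurements. A deficit confined to one driver shows that the choice matters.

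Judge the protein's necessity in animals whose collecting ducts have lost it entirely.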